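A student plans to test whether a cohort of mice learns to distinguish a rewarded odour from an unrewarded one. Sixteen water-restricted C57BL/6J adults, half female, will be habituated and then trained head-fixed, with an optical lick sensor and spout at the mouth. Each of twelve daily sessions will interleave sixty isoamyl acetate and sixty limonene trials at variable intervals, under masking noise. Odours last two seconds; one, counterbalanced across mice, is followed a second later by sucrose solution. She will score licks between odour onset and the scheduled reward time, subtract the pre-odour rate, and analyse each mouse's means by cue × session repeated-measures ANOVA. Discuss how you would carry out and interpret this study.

What matters most is whether anything besides a learned odour association could produce more licking on rewarded trials. Drinking is the obvious candidate, but the three-second scoring window closes at the scheduled reward time, so it captures anticipation over the same period on both trial types. The sound of reward delivery and the taste of sucrose arrive too late to guide those licks. An optical sensor also avoids passing current through the tongue.

Isoamyl acetate and limonene may differ in intensity or innate appeal, but counterbalancing prevents a fixed preference from masquerading as a reward effect across the cohort. Interleaved trials and variable intervals make timing a poor guide, while masking noise reduces the risk of mice using valve sounds. Odour lingering in the delivery line would tend to blur the cues and weaken discrimination, so it is unlikely to create a false positive.

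Thirst may decline over sixty rewards, but interleaving exposes both cues to the same drift. Subtracting the pre-odour rate adjusts for spontaneous licking, and a general tendency to lick at any smell would raise both responses together. Using each mouse's means correctly treats the animal as the unit, with the usual sphericity correction applying across twelve sessions.

Learning would appear as a cue × session interaction in which anticipatory licking becomes greater for the rewarded odour. If mice learn within the first session, a strong cue effect with a weaker interaction would also be consistent with learning, given the counterbalancing. A session effect alone would not show discrimination. Averaging may conceal abrupt learning in individuals, but the question concerns the cohort.

The remaining risks appear small, so the study should go ahead as planned. An emerging, sustained excess of anticipatory licking to the rewarded odour would support, with good confidence, the conclusion that the cohort learned to distinguish the cues.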